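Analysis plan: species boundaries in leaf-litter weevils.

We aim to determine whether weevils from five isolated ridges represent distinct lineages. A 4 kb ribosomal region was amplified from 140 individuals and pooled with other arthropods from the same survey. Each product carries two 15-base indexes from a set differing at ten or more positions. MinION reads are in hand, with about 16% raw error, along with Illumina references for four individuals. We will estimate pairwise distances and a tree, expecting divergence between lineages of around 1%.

A rushed tree could present sequence errors as new lineages. Maximising read recovery by allowing four index edits can mix taxa, because noise, indels and matches in flanking DNA defeat the nominal index spacing. Polishing may then leave errors near 2%, above the divergence we seek, whereas strict assignment should leave about 0.2%.

Assignment will therefore require both indexes at no more than two edits, with primer tolerance specified separately. Individuals will enter the analysis with at least 30 reads after length and quality filtering, and our target is 100 or more. Those below 30 will be retried at three edits and resequenced if still short.

Each read set will be screened for other taxa before drafting and polishing. For the reference individuals, we will build consensuses from repeated random draws of 20, 30, 100 and 200 reads, as coverage permits. Continued improvement at our target depth will trigger further sequencing.

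Because support for these thresholds is limited, we will also check reference agreement at each tolerance. Distances and trees will follow these checks, and branches appearing only under looser assignment will be treated as suspect.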